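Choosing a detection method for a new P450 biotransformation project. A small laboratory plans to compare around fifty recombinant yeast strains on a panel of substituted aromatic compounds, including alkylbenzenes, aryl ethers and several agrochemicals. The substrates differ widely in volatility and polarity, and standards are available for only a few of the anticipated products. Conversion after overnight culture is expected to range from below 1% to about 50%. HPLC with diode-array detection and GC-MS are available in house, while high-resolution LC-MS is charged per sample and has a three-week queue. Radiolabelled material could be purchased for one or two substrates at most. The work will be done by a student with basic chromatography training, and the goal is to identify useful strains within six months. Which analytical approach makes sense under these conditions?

Use GC-MS as the main screen, because it detects minor products and helps identify them without standards. Keep HPLC with diode-array detection for polar or heat-sensitive compounds, including many agrochemicals.

1. Spend the first month checking recovery and detection limits in spiked cultures, using sealed glass vials with ample headspace for volatile substrates.

2. Extract whole cultures with ethyl acetate plus an internal standard, and never dry down volatiles. Use a 5% phenyl column, silylating if alcohols or phenols tail. Aryl methyl groups may oxidise to carboxylic acids overnight, leaving no detectable alcohol, so for those substrates also extract a portion at pH 2 and silylate it, or use HPLC.

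3. Screen once alongside empty-vector controls, rank strains by each product's relative peak area, and retest the best in triplicate. Substrate loss cannot reveal 1% conversion.

4. Book one batch of high-resolution LC-MS for month four, covering unidentified hits and important HPLC negatives.

Radiolabel is only worthwhile if a key substrate's mass balance won't close.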